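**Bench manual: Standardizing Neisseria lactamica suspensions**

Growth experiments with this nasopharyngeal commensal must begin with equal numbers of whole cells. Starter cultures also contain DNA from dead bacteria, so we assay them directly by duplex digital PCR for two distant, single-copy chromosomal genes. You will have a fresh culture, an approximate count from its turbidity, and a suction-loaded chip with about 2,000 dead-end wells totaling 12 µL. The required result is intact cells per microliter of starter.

The order of steps 4 to 6 matters most. PCR reagents can lyse the closely related gonococcus, and DNA freed in a premix disperses, lowering the cell count. Speed reduces this exposure without removing it. The size of any effect in N. lactamica is uncertain, so include step 10.

1. Test that the chip retains its first load during a second. Chips that fill in one pass may leave no room or lose cells.
2. Prepare 8 µL of mix containing 5 µL of 2x master mix, plus primers and probes. Keep it free of cells. It will reach about 1x in the wells.
3. Dilute the starter in fresh, PCR-compatible growth medium to roughly 100 colony-forming units per microliter, so that few wells receive multiple cells.
4. Load 2.5 µL of suspension by itself. This separates the cells while they are still in medium.
5. Load the PCR mix. A cell that breaks now leaves both genes in its own well.
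6. Apply oil immediately to prevent exchange between wells.
7. Heat for 10 minutes at 95°C to release the DNA, then cycle.
8. Record the fractions negative for gene A (qA), gene B (qB) and both (q0). Cells per well equals ln[q0/(qA × qB)], which corrects for coincidence. Multiply by the number of wells and the dilution factor, then divide by the microliters of suspension in those wells.
9. Spin some culture at 1,000 × g for 15 minutes and assay the supernatant at the same dilution, because long free fragments can mimic cells. Expect few doubles and about as many singles as in the suspension. Natural autolysis gives some background, but extra singles in the suspension suggest handling damage.
10. When establishing the assay, plate a dilution series to check accuracy, and run a premixed portion to measure its bias with your reagents.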